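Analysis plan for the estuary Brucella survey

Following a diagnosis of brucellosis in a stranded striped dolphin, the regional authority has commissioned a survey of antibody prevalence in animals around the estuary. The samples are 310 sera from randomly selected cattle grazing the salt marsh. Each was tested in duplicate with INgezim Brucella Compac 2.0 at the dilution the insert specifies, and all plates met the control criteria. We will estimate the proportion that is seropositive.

We will score the plates as the manufacturer directs. Livestock dilutions produce false positives when this blocking ELISA is transferred to dolphin serum, which calls for titration against reference sera. Our samples come from cattle, for which the kit was validated, so the dilution stands. Percent inhibition will be calculated from optical densities as 100 × (1 − sample / negative control) and classified at the 40% cut-off. We will report apparent seroprevalence with a 95% confidence interval, allowing for clustering by herd, and refer reactors for routine confirmation.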